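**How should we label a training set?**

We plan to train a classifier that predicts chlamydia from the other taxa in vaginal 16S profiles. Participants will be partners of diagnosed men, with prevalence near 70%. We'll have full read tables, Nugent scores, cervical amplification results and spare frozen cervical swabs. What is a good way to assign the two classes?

**Best answer**

Your negative class will be the small remainder of a mostly positive population. Any test's misses become concentrated in such a remainder, and a low detection limit can't rescue a specimen that collected no target.

At 95% clinical sensitivity, about a tenth of your test-negative women would be infected, probably through low burden or uneven sampling. With diagnostic labels alone, your model would be penalised for recognising them.

Chlamydial reads in these women can mostly be missed infections, so don't discard them as cross-talk. Before removing Chlamydia from the features, check that your database can assign it, and search every library. For test-negative women with reads, extract the spare swab separately and run replicate C. trachomatis qPCR, including blanks and women negative by both methods. Label as infected all diagnostic positives, with or without reads, plus the confirmed cases. Then report performance under both the original and the corrected labels.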